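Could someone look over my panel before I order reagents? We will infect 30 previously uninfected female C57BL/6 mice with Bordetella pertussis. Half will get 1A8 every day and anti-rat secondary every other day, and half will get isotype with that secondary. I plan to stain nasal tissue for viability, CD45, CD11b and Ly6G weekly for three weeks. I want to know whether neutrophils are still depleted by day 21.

Accepted answer: Order anti-Siglec-F too, and give it its own channel. Your regimen holds down Siglec-F+ nasal neutrophils more steadily than their Siglec-F− counterparts, so your present panel could show a large overall fall despite a lingering subset. Published experience is mixed across labs, so see whether this holds in your hands. Move Ly6G to an intracellular step, as 1A8 will be occupying the surface epitope. Each week, work out both subsets' numbers relative to that week's isotype group. Base your day 21 verdict on those two comparisons.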